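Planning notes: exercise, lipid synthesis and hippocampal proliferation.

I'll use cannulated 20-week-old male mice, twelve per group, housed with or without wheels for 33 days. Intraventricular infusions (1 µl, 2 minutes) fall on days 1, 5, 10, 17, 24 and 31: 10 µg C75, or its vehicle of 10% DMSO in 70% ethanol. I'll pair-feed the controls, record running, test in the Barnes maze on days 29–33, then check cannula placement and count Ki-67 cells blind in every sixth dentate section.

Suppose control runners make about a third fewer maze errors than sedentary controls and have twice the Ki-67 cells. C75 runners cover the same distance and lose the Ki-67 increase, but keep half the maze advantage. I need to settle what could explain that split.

The vehicle deserves a look, since 70% ethanol can injure the ventricular lining and one dose falls during training. However, 1 µl is diluted into roughly 35 µl of cerebrospinal fluid that turns over within hours, and every group receives it. Your control runners also show both benefits, so the vehicle hasn't masked exercise. Explaining the split would require a specific interaction with C75, which seems unlikely.

Timing matters more. Ki-67 captures cells cycling about two days after the last infusion, whereas new neurons need weeks to contribute to learning. Cells born between your weekly doses could have escaped inhibition, so losing the Ki-67 increase doesn't establish that all the extra neurogenesis was lost.

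The likeliest explanation is that running helps through several routes. Proliferation is sensitive to C75, consistent with dividing cells needing new membrane lipid, while synaptic, neurotrophic and vascular benefits partly persist. Matched distances argue against reduced exercise. Measure the remaining advantage against sedentary C75 mice, and treat "half" as approximate, since it is only a sixth of baseline errors. To test the contribution of earlier-born neurons, stain spare sections for doublecortin, then give BrdU between early doses in another cohort and count surviving BrdU/NeuN cells.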